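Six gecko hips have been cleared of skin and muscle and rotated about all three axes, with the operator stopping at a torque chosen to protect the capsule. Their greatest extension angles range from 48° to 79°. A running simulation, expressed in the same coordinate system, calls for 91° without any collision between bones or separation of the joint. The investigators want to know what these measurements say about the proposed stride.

Write each recorded maximum as Mᵢ = μ + aᵢ − uᵢ. Here μ is the population's mean ligament-only limit, aᵢ is individual deviation, and uᵢ is motion missed through cautious loading, sparse sampling or fixing mobile bones together.

A living gecko reaches L = μ + a − s, where s is the margin left by surrounding tissues and behaviour. Therefore:

L − max Mᵢ = a − s − max(aᵢ − uᵢ).

Rejecting the stride outright assumes this difference cannot be positive. Yet a flexible individual or substantial missed motion can make it positive. Even identical testing gives a new individual a 1/(n + 1) chance of setting the record, here one in seven.

It follows that the 12° excess should be weighed against the 31° spread, and cannot alone exclude the stride. Include all rotations by calculating the nearest-pose angle, arccos((trace(AᵀB) − 1)/2), between simulated and sampled rotation matrices. Repeat for each hip against the remaining five.

Any shared u cancels between specimens, so inspect stopping torques separately. Because u and s are poorly known, report simulations with measured and widened limits, and seek confirmation by measuring L in running geckos with biplanar X-ray video.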